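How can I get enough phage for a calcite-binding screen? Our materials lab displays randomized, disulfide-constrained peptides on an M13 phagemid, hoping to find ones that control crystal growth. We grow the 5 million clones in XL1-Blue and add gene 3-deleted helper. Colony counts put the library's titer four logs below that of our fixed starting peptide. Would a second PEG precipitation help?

Produce your phage in an F-negative strain, such as DH5alpha, that already holds the helper genome as a plasmid. Purify library DNA from helper-free cells, electroporate enough for 15 million transformants, and grow overnight at 32°C, selecting for both plasmids. Keep F-positive cells for cloning, titering and recovering binders. XL1-Blue has F pili, which may let harmful phagemids spread through the producing culture, and PEG only concentrates what little gets made. The mechanism is unproven and evidence across scaffolds is thin, so compare yields on a small scale first.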